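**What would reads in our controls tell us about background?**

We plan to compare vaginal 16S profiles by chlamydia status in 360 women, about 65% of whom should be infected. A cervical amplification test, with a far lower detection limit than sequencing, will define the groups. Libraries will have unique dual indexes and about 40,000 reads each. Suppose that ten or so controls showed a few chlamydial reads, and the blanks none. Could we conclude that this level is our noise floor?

**Best answer**

Most people would blame index hopping, but unique dual indexes let you discard nearly all hopped reads.

Your inference lets an assay on one specimen overrule an assay on another. A detection limit applies only to material that gets into the tube, so an excellent test can still miss a sparse or patchy target. And when most of a population is positive, those few misses land in a small pool of negatives.

Here the infected share of that pool is p(1−Se)/[p(1−Se)+(1−p)Sp], where p is prevalence, Se is clinical sensitivity and Sp is specificity. With 95% sensitivity and near-perfect specificity, that is 8–9%, or about eleven of your controls. The misses probably come from low burden or from differences between swabs and sites. Calling their reads noise would keep infected women among the controls, and set a threshold that erases real signal elsewhere.

So no. In a cohort like yours, most test-negative women with chlamydial reads may be infected, despite the diagnostic's better detection limit. The evidence is limited, so confirm each case. Run replicate C. trachomatis qPCR on separately extracted cervical specimens, alongside blanks and women negative by both methods. Similar positivity in those women would undermine the confirmation. Otherwise, move confirmed cases to the infected group, and keep their original labels for a sensitivity analysis.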